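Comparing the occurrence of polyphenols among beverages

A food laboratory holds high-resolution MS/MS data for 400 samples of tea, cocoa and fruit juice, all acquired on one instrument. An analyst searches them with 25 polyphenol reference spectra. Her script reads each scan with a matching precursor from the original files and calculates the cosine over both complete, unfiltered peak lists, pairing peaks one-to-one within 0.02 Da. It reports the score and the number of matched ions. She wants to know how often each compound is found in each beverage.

Match tables of this kind arise when software compares a reference with many measured spectra and records their similarity. The meaning of the score depends on what was compared. Fast indexed tools use simplified spectra, which can conceal conflicting peaks, so their hits need rescoring against the originals before being counted. Here the script already used complete peak lists from the original files. A second calculation would return the same numbers, and the analyst can use the scores as reported.

She keeps matches with a cosine above 0.7 and at least three matched ions, consulting mirror plots for borderline or sparse spectra. She then adds the beverage labels and counts each sample once per compound, so that repeated scans do not swell the totals. Dividing the positive samples by the number analyzed for each beverage gives the detection frequency.

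The ordinary limits of spectral matching still apply. Isomers such as catechin and epicatechin fragment much alike, so important assignments need standards run under the same conditions. A compound with a weak or mixed spectrum may also go undetected.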